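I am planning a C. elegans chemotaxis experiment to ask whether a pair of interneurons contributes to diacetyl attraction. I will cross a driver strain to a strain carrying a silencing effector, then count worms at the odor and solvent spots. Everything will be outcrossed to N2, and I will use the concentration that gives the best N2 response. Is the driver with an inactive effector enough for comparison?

Picking the dose in wild type and comparing active with inactive effector is common practice, but it cannot reveal whether the active effector strain responds poorly without a driver. You would read any such weakness as an effect of silencing.

Weak controls are a known problem in Drosophila melanogaster larvae tested at 1% propionic acid with UAS-TNT, even after backcrossing to w1118. The active strain itself is one possible cause, as are residual background and batch variation. For worms, that is a reason to check.

Add each effector without the driver, giving you three controls, and test them next to N2. Stay with your concentration if they match. If one is weak, try more diacetyl first and use the lowest concentration that clearly attracts all three. Then assay the four genotypes together, scoring each plate as (odor count − solvent count)/(odor count + solvent count), and run ANOVA with post-hoc tests.

Report a role for the interneurons at that concentration only if silenced worms are less attracted than both the driverless active strain and the driver with inactive effector.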